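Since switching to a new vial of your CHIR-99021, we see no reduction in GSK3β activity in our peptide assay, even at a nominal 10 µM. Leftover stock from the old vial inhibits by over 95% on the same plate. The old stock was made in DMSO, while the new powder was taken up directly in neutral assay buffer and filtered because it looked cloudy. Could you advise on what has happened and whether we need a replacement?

The filter most likely removed your inhibitor. CHIR-99021 dissolves poorly in neutral buffer, so the cloudiness was probably undissolved compound. You only need a new vial if no powder remains.

1. Discard the filtrate, since its concentration is unknown.

2. Dissolve fresh powder at 10 mM in anhydrous DMSO, using the molecular weight on the vial. Vortex and warm briefly to 37 °C until clear, then store aliquots at −20 °C.

3. Make serial dilutions in DMSO and add them to buffer without filtering, keeping final DMSO constant at 1% or less.

4. Compare old and new stocks from 1 nM to 10 µM. The curves should overlap.

If a clear DMSO stock still fails, send us the lot number and both curves so we can look into a replacement.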